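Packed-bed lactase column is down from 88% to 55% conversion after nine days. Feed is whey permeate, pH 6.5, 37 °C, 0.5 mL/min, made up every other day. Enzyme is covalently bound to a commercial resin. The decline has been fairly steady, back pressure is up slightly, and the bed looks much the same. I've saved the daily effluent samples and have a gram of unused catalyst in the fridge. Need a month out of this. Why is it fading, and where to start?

My first suspect is microbial growth fouling the bed. Permeate kept for two days and run at 37 °C is a good culture medium, and a film can raise the pressure without being visible. Next comes ordinary enzyme inactivation, particularly with a yeast lactase, followed by calcium phosphate deposits or channelling.

Start today with the pH of fresh feed, two-day-old feed and effluent, and plate or examine fresh samples under the microscope. Check the saved effluents for pH and lactate, trusting them only if they were frozen. Rising lactate or a pH drop across the bed points to growth, and the acid itself can inactivate a neutral lactase. Check the actual flow rate too.

Then assay washed resin from the inlet and outlet against about 50 mg of the unused catalyst in buffered lactose. Loss mainly at the inlet, or recovery on washing, suggests fouling. Similar, irreversible loss at both ends suggests inactivation. Normal activity in both means the problem is flow distribution or feed, so repack and try a fresh batch. Leaching is unlikely, but would show as continuing hydrolysis in filtered effluent.

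For growth, make feed daily, filter it at 0.2 µm, hold it at 4 °C and warm it just before the column. Replace the tubing and rinse the bed daily with sterile buffer, adding a sanitizer the supplier approves after testing it on a few beads. For mineral deposits, warm the permeate to about 60 °C for 30 minutes, then cool and filter it. For inactivation, drop to 25 to 30 °C and, with a yeast enzyme, make sure the rinse contains potassium and 1 to 2 mM magnesium.

At this rate the column will not last the month, and lost enzyme activity will not come back. Reducing the flow to about 0.2 mL/min should restore much of the conversion once the system is clean. Keep the spare gram until the cause is fixed, then restart with it if the old bed stays weak.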